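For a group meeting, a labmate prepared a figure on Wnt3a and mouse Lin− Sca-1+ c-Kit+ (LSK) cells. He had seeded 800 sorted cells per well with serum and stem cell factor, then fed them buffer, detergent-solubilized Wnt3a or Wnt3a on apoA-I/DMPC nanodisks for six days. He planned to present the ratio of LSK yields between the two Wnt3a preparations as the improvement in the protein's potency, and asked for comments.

That ratio may credit Wnt3a with growth supplied by the disks. Even without cargo, these particles can lift total and absolute LSK counts above buffer while β-catenin shows no detectable rise. HDL does suppress progenitors in cholesterol-loaded settings, but that is a poor guide to normal cells in culture.

He should repeat the experiment with empty disks alongside the existing conditions, matching the loaded preparation in lipid composition, lipid and apoA-I amounts, and feeding schedule. The soluble Wnt3a needs a detergent-matched control, and any detergent left in the disks needs matching too. Because support for the carrier effect is still slim, he should also titrate empty disks across the six days.

For each well, he should report viable cells and viable cells × LSK fraction. Within each independent experiment, empty ÷ buffer gives the particle's effect, and loaded ÷ empty gives what Wnt3a adds. Comparisons across experiments should be paired. Until then, his figure compares two formulations and cannot establish that the protein became more potent.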